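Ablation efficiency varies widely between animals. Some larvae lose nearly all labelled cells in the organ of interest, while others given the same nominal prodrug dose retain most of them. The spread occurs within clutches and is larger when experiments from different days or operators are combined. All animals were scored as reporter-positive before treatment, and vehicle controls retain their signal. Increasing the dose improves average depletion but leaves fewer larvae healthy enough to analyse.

My best bet is uneven nitroreductase expression. Scoring larvae as positive pools animals with different copy numbers and degrees of silencing, especially with Gal4/UAS, and raising the dose adds toxicity without reaching cells that lack the enzyme. Outcross a bright, uniform carrier, aiming for a single insertion, and sort larvae into a narrow brightness range. If the reporter is a separate transgene, check that the labelled cells also express nitroreductase.

The extra spread between days and operators probably reflects drug handling, staging and sorting thresholds. Assuming you use metronidazole, make one fresh, fully dissolved batch per experiment and protect it from light. Start at 5 to 10 mM for 24 hours, with fixed age, temperature and density, and minimal medium carried over.

To separate these causes, image one clutch at fixed settings, divide it into dim and bright groups, and have two operators treat half of each with their own solutions. Keep larvae individually and count cells before treatment and a day after washout, since fluorescent debris can resemble survivors. Depletion that tracks brightness implicates expression, while a gap between operators implicates handling.

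If bright, uniform larvae still respond poorly, try nifurpirinol at around 2.5 to 5 µM. The longer-term fallback is an NTR 2.0 line, which needs roughly a hundredfold less metronidazole.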